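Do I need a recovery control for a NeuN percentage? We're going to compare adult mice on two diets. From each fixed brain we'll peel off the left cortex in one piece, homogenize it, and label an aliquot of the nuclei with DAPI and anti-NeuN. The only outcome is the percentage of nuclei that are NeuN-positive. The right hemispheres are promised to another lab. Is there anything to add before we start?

Your plan is fine as it stands, and the other lab can have the right hemispheres.

A recovery control matters when fixed mouse cortex is cut into sections, dissected into areas and counted area by area. The summed counts then come out roughly a quarter to a third below the count for the opposite cortex taken whole, so an unsectioned hemisphere is kept for comparison. Your cortex goes into the homogenizer in one piece. You have no sections and no regional sum, so that comparison has no role here.

Use the same dissection landmarks for both diet groups, and homogenize until the suspension is uniform. Mix it well before taking the aliquot, stain as you normally would, and score each DAPI-labeled nucleus as positive or negative for NeuN. Then calculate:

NeuN-positive percentage = 100 × nuclei positive for both NeuN and DAPI / all DAPI-positive nuclei scored

That gives one value per mouse. Compare those values between the two diets directly, with no correction factor.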